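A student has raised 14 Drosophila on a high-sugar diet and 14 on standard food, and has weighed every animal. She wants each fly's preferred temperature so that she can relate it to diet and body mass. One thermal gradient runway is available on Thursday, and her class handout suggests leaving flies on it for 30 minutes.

**How should she measure each fly?**
She should read the temperature once where it sits after three undisturbed minutes. Lone flies settle that quickly, so longer waits and tracking add little.

**Why not allow 30 minutes anyway?**
Testing would last about 15 hours, and preference rises through the day. Three-minute trials with one minute of handling fit all 28, diets alternating, within two mid-afternoon hours.

**What should she verify beforehand?**
Evidence for the timing is sparse, so she should check that spare flies on both diets read similarly at 3, 10 and 20 minutes.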